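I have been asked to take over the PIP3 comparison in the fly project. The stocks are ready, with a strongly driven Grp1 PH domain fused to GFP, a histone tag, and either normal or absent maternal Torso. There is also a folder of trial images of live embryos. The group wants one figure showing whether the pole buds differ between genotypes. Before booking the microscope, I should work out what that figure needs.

These images arise because a fluorescent protein partitions between cytoplasm and whatever it can bind. With lots of sensor and little PIP3, that might include other lipids, though I can't assume so. Whatever the reason, poles lacking Torso can stay lit and the patch can grow. Measuring the whole end could therefore conceal a drop.

I need a local number: each bud's average raw membrane signal over its average cytoplasmic signal, with the nucleus masked out. That means mounting embryos on end, collecting high-magnification stacks every half minute, and segmenting in 3D. I'll pool buds into one value per embryo per frame.

I also need a shared clock. Normal buds already destroy Torso through GCL, so the gap should be small, and sampling 150 seconds ahead of cycle 10 metaphase could miss it. I'll line up the movies on that metaphase, show the five minutes before it, and commit now to Mann–Whitney at metaphase.

Support for all this is slim, so I'll include gcl mutants as my high control and recheck with weaker sensor expression.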